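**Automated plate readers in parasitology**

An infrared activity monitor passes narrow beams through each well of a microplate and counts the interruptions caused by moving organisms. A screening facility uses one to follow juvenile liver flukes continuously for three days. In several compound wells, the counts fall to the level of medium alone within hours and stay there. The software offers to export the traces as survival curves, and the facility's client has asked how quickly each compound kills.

A beam counter detects motion, so a living, paralysed fluke gives the same flat trace as a dead one. Continuous recording does not resolve this, because juveniles can survive for days without moving, even at doses about three orders of magnitude above the motility IC50. Export the traces as activity relative to simultaneous solvent controls, and call the time of the fall "time to immobilisation".

To time death, prepare parallel plates for 24, 48 and 72 hours. At each endpoint, wash three times with 37°C phosphate-buffered saline, then apply 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 dark minutes at 37°C. Under a fluorescence microscope, green alone indicates viability and red alone indicates death. Record mixed staining separately, and verify both colours using solvent-treated and killed flukes. Plot 100 × viable / examined against time.

How far this curve departs from the trace cannot be predicted and must be checked for each compound. If only beam counts are available, tell the client that motility was inhibited and that survival and time to death remain unknown.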